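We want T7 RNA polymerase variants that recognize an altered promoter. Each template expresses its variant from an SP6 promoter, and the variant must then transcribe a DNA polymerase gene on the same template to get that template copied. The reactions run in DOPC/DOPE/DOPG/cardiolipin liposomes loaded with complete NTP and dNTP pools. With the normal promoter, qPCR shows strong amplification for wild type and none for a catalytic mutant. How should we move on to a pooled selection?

Go ahead with the lipids you already use. The thing to establish is whether the benefit of a good variant can travel to another liposome. It can when an enzyme supplies a missing nucleotide, which may leak despite its charge and let inactive genes replicate nearby. For such enzymes, one starts near 30 mol% cholesterol and compares separately encapsulated inactive DNA alone and alongside producers.

Here the nucleotide pools are complete, and a successful variant makes a long messenger RNA that is translated into protein. Both stay in their compartment, so there is no reason to reformulate.

1. Dilute the templates until occupied liposomes rarely contain more than one, and digest external DNA with DNase.
2. Run a mock selection with your two controls premixed.
3. Calculate each control's amplification as A = E^(Ct_start − Ct_end), where E is its qPCR amplification factor per cycle. Divide the active value by the inactive value to get enrichment.
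4. If enrichment is weak, reduce the DNA concentration to limit co-encapsulation. Then take the library through several rounds.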